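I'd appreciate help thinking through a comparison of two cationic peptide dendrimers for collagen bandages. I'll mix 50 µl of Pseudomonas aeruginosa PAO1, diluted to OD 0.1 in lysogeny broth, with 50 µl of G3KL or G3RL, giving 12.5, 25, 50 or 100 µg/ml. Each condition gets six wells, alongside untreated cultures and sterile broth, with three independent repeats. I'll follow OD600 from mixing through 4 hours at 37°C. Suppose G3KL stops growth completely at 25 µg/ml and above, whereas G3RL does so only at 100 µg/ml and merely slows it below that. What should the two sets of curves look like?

The G3KL curves should be flat at 25, 50 and 100 µg/ml, whereas the G3RL curves should fan out by dose, with only 100 µg/ml staying flat.

All inoculated wells start at about OD 0.05 after the twofold dilution, although a plate reader will show less with the short light path through 100 µl. Untreated cultures should lag briefly and then climb, reaching very roughly five to fifteen times their starting value by 4 hours. Sterile broth should stay at baseline.

With G3KL, the three inhibitory doses should overlap near the starting value, perhaps dipping if cells lyse. The 12.5 µg/ml curve should rise, probably later or more slowly than the control. With G3RL, 12.5, 25 and 50 µg/ml should all rise more slowly than the control, most likely with 12.5 closest to it and 50 furthest below.

Could the dendrimers themselves distort these readings? Peptides do not absorb appreciably at 600 nm, and any haze from aggregation with broth components would add signal, probably as an early offset that you would see by reading from mixing. It could not plausibly cancel hours of growth and hold a curve flat, so the comparison stands.

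G3KL thus stops growth at a roughly fourfold lower mass concentration than G3RL, within the resolution of twofold dilutions. The flat curves show growth inhibition over 4 hours, which may or may not involve killing.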